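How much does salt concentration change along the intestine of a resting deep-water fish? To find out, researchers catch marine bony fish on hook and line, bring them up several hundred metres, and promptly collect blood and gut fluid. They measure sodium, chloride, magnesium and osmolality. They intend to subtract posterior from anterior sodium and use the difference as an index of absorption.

Consider what enters that subtraction. Call resting anterior and posterior sodium A and P, and seawater sodium W. A few minutes of hauling can apparently drive seawater into the intestine, whether or not the fish has a swim bladder. With seawater fractions a and p at the two sites,

measured difference = (A − P) + a(W − A) − p(W − P).

Water enters from the front, so a should exceed p. Even when A equals P, a difference of (a − p)(W − A) remains. Since W − A is roughly 400 mM, an extra fifth of seawater anteriorly creates about 80 mM of apparent absorption. Chloride and osmolality also climb there, while magnesium drops. Averaging more fish preserves this bias.

To isolate A − P, let the intruded water clear. Keep survivors in aerated tanks at habitat temperature and sample across several weeks until values stabilise, with no feeding or handling in the final four days. Compare them with deck fish by testing the group-by-segment interaction, allowing for repeated samples within fish. Report the recovered difference as the resting estimate, noting that it was obtained at surface pressure.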